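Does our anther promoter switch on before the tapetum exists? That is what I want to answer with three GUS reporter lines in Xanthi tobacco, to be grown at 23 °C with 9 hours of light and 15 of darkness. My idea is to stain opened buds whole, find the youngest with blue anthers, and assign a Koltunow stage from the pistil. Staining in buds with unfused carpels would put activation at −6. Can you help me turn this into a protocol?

Blue anthers beside an unfused pistil won't show that expression precedes the tapetum. Xanthi grown like yours produces the inner tapetum before carpel fusion, so those anthers may already be at −5. You need to see the signal and the cell layers in the same anther.

1. Sample several plants per line. Cover pistils from about 0.5 to 1.5 mm, with extra buds whose tips nearly meet, and go younger if the smallest already stain. Include nontransgenic controls.

2. Measure each pistil and cast its surface before staining, embedding and sectioning that bud. Confirm fusion in the sections. The suggestion that tips can look sealed too early is only weakly supported, but this pairing lets you check.

3. Give each bud separate scores for carpel fusion, inner tapetum and outer tapetum, and then note which cells contain the stain. Spend most of your effort here. When the tips are close but unfused, you should find distinct sporogenous cells and the inner layer without the outer, so inspect the side facing the connective carefully.

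4. Rank the buds by pistil length. If you prefer days, use the plastochron index, with a flower-to-flower interval for every cyme position taken from daily corolla measurements on other plants. Those plants must share your conditions, because 9-hour days can double or triple the duration of early development relative to constant light.

5. Accept the ranking if the section stages progress in order, but keep examining every anther. Neither scale is proven for timing the inner layer's arrival, when pistil length holds at about 0.6 mm and the estimated ages of neighbours run together.

Conclude that activation precedes the tapetum only if stained anthers lack both layers in section. If the earliest stained anthers already have the inner layer, report expression as first detected with the inner tapetum present, however open the pistil is.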